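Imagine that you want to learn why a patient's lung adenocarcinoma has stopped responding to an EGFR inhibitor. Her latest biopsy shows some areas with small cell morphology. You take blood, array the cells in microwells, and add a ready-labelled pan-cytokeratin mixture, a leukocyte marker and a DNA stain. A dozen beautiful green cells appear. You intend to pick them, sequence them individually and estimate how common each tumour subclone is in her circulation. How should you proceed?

That small cell morphology should catch your eye, because such cells often make little cytokeratin. Ready-labelled antibodies can leave around ninety per cent of weak expressers invisible. "Pan" describes which isoforms are recognised and promises nothing about brightness. Your sequencing could therefore skip the very subclone you need.

So take another aliquot, fix and permeabilise it, and build up the signal. Start with unlabelled CK3-6H5, AE1 and AE3 at 5 µg/mL for half an hour. Wash three times. Follow with twenty minutes of Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, plus DAPI and CD45-PE, and three further washes. Each primary now holds several glowing antibodies.

Which CD45 clone do you use? Choose an IgG2a such as 5B1, because an IgG1 would catch your secondary and paint the white cells green.

Set your cutoff with a faint line and donor blood, then pick dim and bright CD45-negative candidates alike. We know little about recovery in patients, so run your own spikes and treat subclone proportions cautiously. You still cannot see cells without cytokeratin.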